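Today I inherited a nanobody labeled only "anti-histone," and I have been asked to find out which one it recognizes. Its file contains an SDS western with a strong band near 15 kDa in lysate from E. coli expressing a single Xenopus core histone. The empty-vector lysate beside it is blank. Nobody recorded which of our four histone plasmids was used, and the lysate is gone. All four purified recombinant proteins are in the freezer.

Naming the histone from the band's height could give me the wrong one, since the core histones run too close together for an old image to settle it. I need a direct comparison.

Is one protein per lane adequate? It can fail when the original band comes from chromatin. There, H2A and H2B overlap and probably reunite on the membrane, so a nanobody that needs the dimer can still give one clean band. For such a sample I would include paired lanes and confirm any partner requirement by overlay and ELISA.

However, this band came from bacteria expressing one histone, and E. coli has no core histones of its own. No histone partner was there to reunite with. The blank empty-vector lane also ties the signal to the expressed protein. An ordinary panel will do.

1. I will load a ladder and about 0.5 µg each of H2A, H2B, H3 and H4 in separate lanes, with fresh empty-vector lysate as a negative control. A duplicate set goes on the other half of the gel.
2. I will follow the recorded running and transfer conditions, then photograph the Ponceau stain to show that all four proteins reached the membrane.
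3. I will cut the halves apart, block both, and incubate just one with nanobody at the dilution used before.
4. After washing, I will apply the same detection reagents to both halves and image them together without saturation.
5. I will assign the target from the lane that reacts only when nanobody is present. If several react, I will check stock purity and compare dilutions for cross-reactivity. If none does, I will first check the nanobody's activity and my detection reagents.

Then I can relabel the tube with the histone's name and file the new blot with it.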